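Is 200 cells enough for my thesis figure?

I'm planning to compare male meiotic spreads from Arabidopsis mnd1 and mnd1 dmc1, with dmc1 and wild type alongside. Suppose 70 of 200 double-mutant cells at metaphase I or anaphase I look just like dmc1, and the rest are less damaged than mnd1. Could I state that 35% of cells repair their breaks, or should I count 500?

That 35% would credit repair to cells that mostly end up with broken chromosomes. In this double mutant, a large minority of male meiocytes look undamaged during meiosis I, but almost all show fragments once sister chromatids separate. Counting 500 would only make the wrong estimate more precise.

Spend the effort on anaphase II spreads from all four genotypes. Count cells with fragments or chromatid links, ignoring unequal distribution of whole chromosomes. If nearly all double-mutant cells are fragmented, caption the figure as a less severe first division with repair still defective.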